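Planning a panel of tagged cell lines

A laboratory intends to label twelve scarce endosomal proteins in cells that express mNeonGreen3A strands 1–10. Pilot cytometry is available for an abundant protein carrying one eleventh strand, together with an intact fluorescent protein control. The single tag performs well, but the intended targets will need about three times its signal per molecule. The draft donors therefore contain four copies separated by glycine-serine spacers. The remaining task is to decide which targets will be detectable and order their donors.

Settle the tag before ranking the targets. Four native mNeonGreen3A strands give only about a third more signal than one, so multiplying the pilot value by four greatly overstates detectability. The repeats probably stick together and become unavailable to strands 1–10, although this explanation rests on structure prediction.

Shorten every repeat to positions 1–13. The discarded aspartate and two methionines contribute little to the barrel, and the methionines join the predicted hydrophobic cluster. Prepare versions ending in one or two added aspartates, which may make neighbors repel, each with or without tyrosine replacing phenylalanine 12. Retain five-residue spacers and fuse the arrays to a folded carrier such as H2B.

Compare the candidates as arrays beside the native array, because single tags can conceal the defect. Supply excess large fragment and express a reference fluorophore from the tag's transcript. In cells positive for the large fragment's marker, brightness is the median split-to-reference ratio. Include the intact protein, and check spectra and aggregation.

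Base the donor order on these measurements. Even four redesigned copies give only a little over twice the signal of one, so a threefold requirement may call for eight.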